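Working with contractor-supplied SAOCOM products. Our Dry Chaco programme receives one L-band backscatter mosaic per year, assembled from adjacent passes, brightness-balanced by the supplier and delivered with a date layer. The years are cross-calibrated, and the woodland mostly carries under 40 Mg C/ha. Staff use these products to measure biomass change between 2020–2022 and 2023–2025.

Weight each year locally by how often its change maps pass an outlier screen. As with ALOS mosaics, supplier balancing can leave pass offsets that soil moisture no longer predicts well.

1. Derive yearly percentage change from hectare-scale linear power for all nine early–late pairings, because offsets often emerge only on differencing.
2. Use windows at least three or four passes wide, so real clearing barely moves the statistics. Divide them by acquisition interval to separate pass combinations.
3. Record each segment's outer quartiles, which catch large anomalies, and its wooded fraction above the all-pair median, which catches slight shifts.
4. Flag values beyond the window's 10th–90th percentiles. Advance by a third of a window and mask areas flagged most of the time, so no single placement decides.
5. Average backscatter and dates using each year's unmasked pair count, since equal weights retain bad passes. Convert to biomass, difference and divide by the interval.
6. Inspect seams, stable sites and known clearings under several thresholds, because these settings are borrowed from ALOS. Period-wide bias remains invisible.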